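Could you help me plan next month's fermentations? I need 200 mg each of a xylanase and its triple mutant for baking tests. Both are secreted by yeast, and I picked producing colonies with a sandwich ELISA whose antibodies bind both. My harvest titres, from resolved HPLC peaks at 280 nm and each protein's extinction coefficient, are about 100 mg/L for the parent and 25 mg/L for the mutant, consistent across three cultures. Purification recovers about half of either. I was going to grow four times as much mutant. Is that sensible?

Yes, plan on four times the volume.

I would hesitate if those titres came from a sandwich ELISA calibrated with the parent alone. Such an assay can misread a related protein severalfold although each antibody binds it normally, and you would need a mutant standard before believing the gap. Your ELISA only picked colonies. The titres come from absorbance of separated proteins, each with its own extinction coefficient, so antibody response plays no part in them. You can use them as they stand.

1. Calculate the minimum volumes as required mass / (titre × purification recovery). For the parent, 200 / (100 × 0.5) gives 4 L of supernatant. For the mutant, 200 / (25 × 0.5) gives 16 L.
2. Add your normal margin for cell volume and batch variation. An extra quarter would bring the cultures to 5 L and 20 L.
3. Use the same clones, medium, induction conditions and harvest time that gave these titres. Keep aeration comparable, and use several familiar vessels if a larger one is untested.
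4. Measure each harvest by the same HPLC method before purification. Repeat the calculation with the actual titre and volume, so that you can start a supplementary batch promptly if needed.
5. Allow more time to clarify and concentrate the mutant harvest. It contains the same target mass in four times the liquid, probably with more host protein, so check the capacity of your filters and column.
6. Purify both as usual, check purity on a gel, and determine the final amounts by A280. Measure xylanase activity before baking, since equal masses need not have equal activity.

If you will need the mutant regularly, screening more clones or trying a lower induction temperature may repay the effort. For a single delivery of 200 mg, I would simply book the larger run.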